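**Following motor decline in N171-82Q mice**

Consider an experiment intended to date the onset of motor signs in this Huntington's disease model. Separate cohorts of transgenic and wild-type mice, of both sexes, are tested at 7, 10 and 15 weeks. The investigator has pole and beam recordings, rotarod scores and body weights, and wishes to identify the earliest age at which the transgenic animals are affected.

Dating onset from the first age at which mutants are slower would probably place it too late. N171-82Q mice can descend faster than controls at around 6 to 10 weeks, even with rotarod deficits. Males tend to be slow by 14 weeks, and females may fail to learn the task by 18. In BACHD mice, quick pole and beam performance can persist from 2 to 12 months.

Begin, therefore, by writing down an expected direction for each model, age and task. Compare genotypes within each age and sex using two-sided tests, because pooling early quickness with later slowness could erase both.

Next, divide each recording into starting latency, turning time and total time, and tally slides, falls and slips. Repeat the analysis on controlled descents, giving the number excluded per genotype. Judge onset from the times, errors and rotarod scores together. A young cohort that is fast and error-prone should be considered affected.

This timetable derives from a single laboratory, and the wider literature is inconsistent. Verify it with a pilot on the apparatus you will use.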